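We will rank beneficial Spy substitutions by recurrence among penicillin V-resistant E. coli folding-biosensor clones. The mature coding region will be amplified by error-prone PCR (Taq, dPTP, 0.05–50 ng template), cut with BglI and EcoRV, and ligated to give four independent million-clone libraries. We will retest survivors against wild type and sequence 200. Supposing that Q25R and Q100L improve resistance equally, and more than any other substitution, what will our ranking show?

We expect Q25R to rank well above Q100L, despite their equal benefit. Q100L could even fall below weaker substitutions or be missed.

Recurrence depends on how often a mutation is made as well as how well it survives selection. Glutamine to arginine (CAA or CAG to CGA or CGG) needs an A-to-G transition, the change that dPTP most favours. Glutamine to leucine (CTA or CTG) needs an A-to-T transversion, which will come mainly from Taq's much less frequent background errors. A million clones may well contain both, but Q25R should start with many times more copies, and equal selection will preserve that imbalance. All four libraries share this chemistry, so their agreement will not remove the bias.

We will therefore use recurrence only to nominate candidates, counting identical clones from one library once. We will deep-sequence the unselected libraries to estimate enrichment over starting frequency, and base the final ranking on the penicillin V resistance of rebuilt single mutants, where these two should tie.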